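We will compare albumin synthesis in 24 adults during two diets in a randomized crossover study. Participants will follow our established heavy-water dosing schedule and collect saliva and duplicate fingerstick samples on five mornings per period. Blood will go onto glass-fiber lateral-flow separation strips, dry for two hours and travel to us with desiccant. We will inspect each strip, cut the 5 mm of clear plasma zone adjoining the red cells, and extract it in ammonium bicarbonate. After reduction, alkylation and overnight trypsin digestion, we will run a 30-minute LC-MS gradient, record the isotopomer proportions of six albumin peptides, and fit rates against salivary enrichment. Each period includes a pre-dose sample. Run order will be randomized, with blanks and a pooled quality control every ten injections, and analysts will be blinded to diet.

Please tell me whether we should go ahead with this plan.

The sampling strip is the unusual element here, and it does more than remove red cells. Glass fiber adsorbs protein and creates concentration gradients along the flow path, so the 5 mm beside the red cells may not represent whole plasma. That would undermine a concentration assay. The readout, however, is the proportion of isotopomers within each peptide, and lightly deuterated albumin should migrate and extract essentially like unlabeled albumin. Some hemoglobin may reach that zone too, but albumin is abundant, the strips are inspected, and an interfering ion is unlikely to distort six peptides alike.

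Drying and extraction allow hydrogen exchange, but the informative deuterium is bound to carbon and should stay put. Labile deuterium, including any from heavy water in the blood itself, washes out during digestion, as it should. Overnight incubation in ammonium bicarbonate also promotes deamidation, which adds about one dalton and could mimic labeling. This is the most credible analytical risk, although deamidated forms usually separate on a gradient of this length, and the pre-dose samples and disagreement among peptides would expose a substantial artifact. Alkylation adds atoms to cysteine peptides, but their contribution is fixed and appears in the baseline.

Heavy water also outlasts its dosing period, and albumin has a half-life of nearly three weeks, so label will probably persist into the second diet. Each period has its own pre-dose sample and salivary enrichment curve, which give the fit its starting point and precursor history. Randomized diet order further limits bias, while randomized injections, blanks and pooled controls address instrument drift and carryover.

The study should go ahead as written. I am fairly confident that the strips will preserve the isotopic information needed to compare fractional synthesis rates between the diets.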